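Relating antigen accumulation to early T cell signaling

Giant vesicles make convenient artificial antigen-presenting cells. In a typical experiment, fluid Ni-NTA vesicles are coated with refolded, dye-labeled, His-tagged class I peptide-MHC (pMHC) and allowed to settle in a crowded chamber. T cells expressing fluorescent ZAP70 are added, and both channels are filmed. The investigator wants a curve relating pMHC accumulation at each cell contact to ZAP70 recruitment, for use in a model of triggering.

The curve is meaningful only if the cells caused the accumulation. Such pMHC can make neighboring vesicles adhere and collect at their interfaces before any cell arrives. These patches can be mistaken for receptor-driven clusters, and they distort the reference intensity. Establish the receptor-free baseline first.

1. Image pMHC vesicles alone at the loading intended for cells. Start with POPC containing 2 mol% Ni-NTA lipid, and incubate 1.25–2.5 pmol protein with roughly 1.6 µg lipid in 200 µl for 30 minutes. Test any other coat protein likewise.
2. Prepare CD2 or CD58 alone as a negative control. Mix CD2 vesicles with CD58 vesicles as a positive control.
3. Subtract background and compute R = I(contact) / [I(free A) + I(free B)] from mean intensities. Two overlapping coats give 1, and self-binding gives more. Confirm that a lipid dye remains near 1, and compare means from at least three preparations.
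4. If you also test receptor-coated vesicles, label them differently, with a lipid dye if necessary. Keep pMHC–pMHC and pMHC–receptor contacts in separate categories.
5. Record existing patches before introducing cells, and dilute the vesicles if the model requires uniform starting coats. Divide each cell contact's intensity by the free-membrane intensity of that single vesicle, leaving out wherever it touches other vesicles.
6. Repeat with a weaker peptide on the same MHC. True recognition should give less enrichment and less ZAP70 recruitment with that peptide. Fit the curve once this is confirmed.

A self-binding batch can still support affinity-dependent recognition and need not be discarded. The evidence for self-binding comes from one laboratory, and the cause could be native association, refolding, dye or aggregation. Where this matters, compare freshly size-excluded and mostly unlabeled protein, and vary the density. Do not presume the same behavior for class II MHC, other anchors, sparse coats or living membranes.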